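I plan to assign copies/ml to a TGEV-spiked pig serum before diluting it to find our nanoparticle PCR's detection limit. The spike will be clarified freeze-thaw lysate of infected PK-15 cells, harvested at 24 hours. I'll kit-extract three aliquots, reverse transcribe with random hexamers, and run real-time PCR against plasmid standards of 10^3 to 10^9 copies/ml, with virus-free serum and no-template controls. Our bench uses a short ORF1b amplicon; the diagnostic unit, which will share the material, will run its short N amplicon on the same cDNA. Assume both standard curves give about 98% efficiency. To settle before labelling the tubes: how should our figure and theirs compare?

I need to ask what my sample contains that the plasmid doesn't. A plasmid carries one copy of its target, and a TGEV genome carries one each of ORF1b and N, so purified virions should give similar figures. But my spike is lysed infected cells. Coronaviruses make a nested set of subgenomic mRNAs, all carrying the N sequence and none carrying ORF1b. Freeze-thawing releases these, clarification leaves them in the supernatant, and the kit and random hexamers will convert them to cDNA alongside the genomes.

Could that contribution be small? To double the N figure, I would need only one subgenomic molecule per genome, and in infected cells at 24 hours they should comfortably outnumber genomes. Serum RNases will remove some, but membrane- or protein-associated RNA can persist, and short amplicons can count fragments. I can't rely on degradation to restore equality.

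Would sharing the cDNA cancel the error? It cancels most of the extraction loss between the two assays, and matched efficiencies mean that both count their targets comparably, but the targets really differ in abundance. Regional differences in reverse transcription might add roughly twofold either way, probably less than the subgenomic excess. Meanwhile, the plasmid standards never undergo reverse transcription, so losses there lower both figures unnoticed.

I therefore expect their N figure to exceed our ORF1b figure, at a rough estimate by tenfold, though anywhere from severalfold to a hundredfold is plausible. I'll label the tubes with the ORF1b value as plasmid-calibrated genome equivalents/ml, which includes unpackaged RNA, and list theirs separately as N-target copies/ml, without averaging. Our detection limit should use the figure matching the nanoparticle assay's target, since an N-targeted assay scored against ORF1b copies would look falsely sensitive. If we need one shared number, I'll use nuclease-treated, purified virions and quantify against an RNA standard.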